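Transfer-deficient mutants of ATG2A are meant to reveal whether cells need this protein to move lipids between membranes. However, ATG2A also holds the membranes together, and limited evidence suggests that some mutants do this poorly. Their failure in cells could reflect either defect.

A similar difficulty affects the yeast complex that recognises replication origins. Its Orc4-R267A mutation blocks ATP hydrolysis, but in stringent assays also removes ATP-stimulated DNA binding. In each case, a tool for subtracting one function can subtract two.

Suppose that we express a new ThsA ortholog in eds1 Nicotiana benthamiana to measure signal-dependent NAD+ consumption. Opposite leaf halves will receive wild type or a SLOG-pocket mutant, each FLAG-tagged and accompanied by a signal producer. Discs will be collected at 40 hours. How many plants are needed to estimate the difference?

This subtraction treats the mutant as identical to wild type in all but one respect. When several functions rest on the same structure, the difference contains changes in all of them, and replication cannot separate these.

Here sensing corresponds to transfer or hydrolysis. The counterpart of tethering or DNA binding is probably inhibition of the NADase, whose loss would raise activity. Pocket mutants of Bacillus cereus ThsA are indeed autoactive in leaves, and can kill them, although equivalent Enterococcus mutants lose signal sensitivity in vitro. If the new ortholog follows Bacillus, both halves will lose NAD+, and signalling will be underestimated.

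Before choosing a sample size, test the mutant for gain of function. Express it and wild type with and without the producer, at an Agrobacterium OD600 of 0.4 per construct, balanced to 0.8 with empty vector. Dilute the producer if it depletes NAD+ or kills alone. At comparable protein levels, accept the mutant only if its basal activity is not raised and the producer adds nothing. Otherwise, substitute wild type with a catalytically dead producer, and calculate plant numbers from the variation in that comparison.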